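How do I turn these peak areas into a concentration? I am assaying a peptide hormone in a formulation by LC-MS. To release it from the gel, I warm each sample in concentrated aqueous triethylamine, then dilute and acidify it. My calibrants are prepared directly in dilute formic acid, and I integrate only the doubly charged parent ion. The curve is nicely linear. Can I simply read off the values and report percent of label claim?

First check whether extraction consumes some parent. Even freshly distilled triethylamine can contain acetaldehyde, which adds 26.016 Da to free N-termini. Your calibrants escape this, so the samples could read low despite good linearity. Extract the trace 13.008 m/z above your parent. Then mix n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, and wait 20 minutes at room temperature before extracting. Losses are poorly characterized, so compare standard carried through untreated and pretreated reagent with your acid calibrant. Calculate label claim from pretreated samples once recovery is acceptable.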